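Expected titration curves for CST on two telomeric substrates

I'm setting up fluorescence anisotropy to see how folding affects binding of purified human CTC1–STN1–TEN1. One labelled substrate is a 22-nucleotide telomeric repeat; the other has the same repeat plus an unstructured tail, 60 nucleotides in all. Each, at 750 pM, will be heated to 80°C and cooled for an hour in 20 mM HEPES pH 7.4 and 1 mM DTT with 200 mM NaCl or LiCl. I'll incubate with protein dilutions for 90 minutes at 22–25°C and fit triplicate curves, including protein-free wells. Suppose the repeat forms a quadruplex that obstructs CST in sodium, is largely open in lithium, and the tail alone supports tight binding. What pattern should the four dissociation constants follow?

CST needs exposed single-stranded DNA. In sodium, binding the short repeat carries the cost of opening the quadruplex, whereas lithium leaves it accessible. The 60-mer offers a 38-nucleotide unstructured tail in either salt.

Could the cation itself alter CST's affinity? Both salts are monovalent and at 200 mM, so any difference should be modest. It would also appear with the tailed substrate, which gives you a built-in comparison.

Expect one high dissociation constant and three low ones. The 22-mer in sodium will bind most weakly, with its curve shifted right. The 22-mer in lithium will bind tightly, and the 60-mer will bind about as tightly or somewhat better, with similar values in both salts.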